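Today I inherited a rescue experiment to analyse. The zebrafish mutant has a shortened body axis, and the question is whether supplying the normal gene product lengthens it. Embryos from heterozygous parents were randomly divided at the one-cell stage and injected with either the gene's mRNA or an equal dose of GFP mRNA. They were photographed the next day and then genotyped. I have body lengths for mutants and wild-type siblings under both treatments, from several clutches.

Is the control mutant a fair baseline? In GAL4 rescues it may not be, because the driver insertion can disrupt a gene and alter the phenotype, so the baseline mutants must carry it too. These embryos received mRNA, however. There is no driver or insertion, and the randomly assigned siblings share a genetic background.

I will go ahead with the usual comparison. I will estimate how much longer mutants given the gene's mRNA are than mutants given GFP mRNA, with a confidence interval that accounts for clutch, and use wild-type siblings as the reference for normal length.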